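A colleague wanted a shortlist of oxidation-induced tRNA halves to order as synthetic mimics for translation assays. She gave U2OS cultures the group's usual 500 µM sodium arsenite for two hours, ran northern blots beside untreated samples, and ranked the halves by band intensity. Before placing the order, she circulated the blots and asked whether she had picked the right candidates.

The shortlist cannot yet be attributed to oxidation, because arsenite-induced cleavage survives the antioxidant N-acetylcysteine (NAC). She should rebuild it using 100 µM menadione for 2 hours, keeping halves that rise above vehicle and disappear with 5 mM NAC. Yield depends on RNases escaping their inhibitor RNH1 and on oxidation disabling the RTCB ligase. Menadione causes both, whereas arsenite causes only the escape and peroxide only the ligase block. Findings elsewhere are mixed, and NAC can react with menadione, so she should also verify rescue with a non-thiol antioxidant before ordering.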